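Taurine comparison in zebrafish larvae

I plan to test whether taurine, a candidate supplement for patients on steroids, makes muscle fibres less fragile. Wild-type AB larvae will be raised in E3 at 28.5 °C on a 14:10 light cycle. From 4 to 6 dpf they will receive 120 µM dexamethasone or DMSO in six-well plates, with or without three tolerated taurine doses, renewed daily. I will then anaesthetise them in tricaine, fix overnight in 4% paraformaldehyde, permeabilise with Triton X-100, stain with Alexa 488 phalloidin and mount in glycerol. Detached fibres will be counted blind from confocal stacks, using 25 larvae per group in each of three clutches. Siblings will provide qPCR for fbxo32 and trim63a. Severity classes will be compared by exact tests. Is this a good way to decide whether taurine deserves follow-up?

Let's trace what has to happen before we can count a detached fibre. Its attachment must be weak, and something must pull hard enough to break it. Dexamethasone can switch on protein breakdown and thin the fibres, but these are wild-type larvae with intact attachment complexes, swimming only occasionally in a quiet well. We could easily see almost no detachment in any group, even if steroid has weakened the muscle and taurine has protected it. The qPCR would not rescue us, because fbxo32 and trim63a report atrophy signalling rather than mechanical strength.

Suppose some fibres do detach. Comparing groups then assumes that they experienced similar loads, yet we have let each larva choose its own exercise. Steroids can alter activity, and taurine can act on inhibitory glycine and GABA receptors. A perfectly tolerated dose might therefore reduce swimming and spare fibres without making them any tougher. Even a challenge in viscous medium would depend on how hard the larvae tried.

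The processing worries us less. Tricaine and fixation are shared across groups and are unlikely to create retracted fibres selectively. Phalloidin can penetrate older larvae unevenly, but confocal stacks should let us distinguish a dim region from a torn fibre. DMSO has its own control, and daily renewal limits drift in exposure.

As written, the main risk is discarding taurine because the fibres were never stressed, and I am fairly confident that this needs fixing. I would make two changes. First, we should impose the same contraction challenge on every group just before fixation, using electrical stimulation that drives the muscle directly under anaesthesia. Second, we should pilot that challenge with dexamethasone and vehicle alone, looking for a setting where steroid clearly increases detachment without saturating the count. If we find one, the taurine comparison becomes a reasonable basis for follow-up. If we do not, this model cannot tell us whether taurine prevents steroid-induced fragility.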